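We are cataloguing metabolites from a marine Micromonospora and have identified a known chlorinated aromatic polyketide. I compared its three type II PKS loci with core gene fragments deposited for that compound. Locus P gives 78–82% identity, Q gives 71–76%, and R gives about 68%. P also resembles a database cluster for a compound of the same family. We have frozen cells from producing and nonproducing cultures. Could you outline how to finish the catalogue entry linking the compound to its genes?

Start with the chlorine, because it may distinguish the loci better than those percentages. Core similarity largely records descent, and deposited fragments may have only putative assignments. Q or R could be the source despite lower scores throughout and no hit to the compound family.

First, search the full assembly by tblastn with characterized halogenases that act on aromatic polyketides, plus enzymes for any other unusual features. Look for full-length hits lying together.

Next, check for a complete minimal PKS beside them. If Q has both, enter Q as the provisional source of the whole metabolite. Do not write that P builds the scaffold and Q chlorinates it, unless Q lacks a necessary function or experiments require both. If nothing distinguishes the loci, enter "unresolved."

Finally, test the entry, since this reasoning rests on little evidence and has not worked uniformly elsewhere. Measure transcripts or proteins from all three loci in your frozen cells. Disrupt the chain length factor of the locus that follows production, and check for product loss and rescue by complementation.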